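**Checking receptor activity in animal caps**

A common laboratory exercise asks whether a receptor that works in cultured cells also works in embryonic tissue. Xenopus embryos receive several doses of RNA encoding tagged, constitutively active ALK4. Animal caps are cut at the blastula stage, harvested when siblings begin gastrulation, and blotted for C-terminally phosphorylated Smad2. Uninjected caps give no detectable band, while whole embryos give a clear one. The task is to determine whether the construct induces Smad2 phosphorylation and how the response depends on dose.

Most people would begin by comparing injected with uninjected caps and crediting any new band to the construct. That is the correct approach here.

It can fail in tissue where a related receptor already supplies the measured signal. An overexpressed receptor may then sequester a shared partner, so that the blot combines a loss of endogenous signal with the construct's own output. In this exercise, the uninjected caps have no detectable phospho-Smad2, and the whole-embryo lane shows that the assay can detect endogenous amounts. The caps therefore have no measurable baseline to lose, and co-injecting a type II receptor to test for suppression is unnecessary.

Proceed as follows.

1. Pool equal numbers of caps for each dose, using one clutch and one harvest stage. Trim away marginal tissue, which has its own Nodal signaling.

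2. Lyse the caps on ice with protease and phosphatase inhibitors, and clear the yolk by centrifugation.

3. Load equal amounts on one gel. Include uninjected caps, caps injected with an inert RNA, and whole embryos.

4. Probe for phospho-Smad2, total Smad2 and the receptor tag, keeping exposures within the linear range.

5. Subtract local background and divide each phospho-Smad2 value by the corresponding total Smad2 value.

6. Plot this ratio against RNA dose, and repeat with independent clutches. Do not express it as a fold change over uninjected caps, since that would mean dividing by noise.

A band that appears reproducibly with the receptor RNA shows that the construct induces Smad2 phosphorylation in caps. If no band appears, check the tag before concluding that the receptor is inactive. The conclusion applies to this readout, tissue and stage.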